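A standard sludge test is meant to show how much of a polymer microbes consume. It counts all carbon that disappears from solution, yet some disappears uneaten, probably as fragments sticking to sludge or glass. Oxygen uptake can reveal far less biodegradation than the carbon loss implies.

Fluorescent DNase I is similarly meant to map unpolymerized actin in the growing tips of neurons. It also stains filament ends and mitochondria, probably making the centre look richer than it is. In each case, an unintended contribution gets booked as the quantity of interest, which matters to users of our imaging facility too.

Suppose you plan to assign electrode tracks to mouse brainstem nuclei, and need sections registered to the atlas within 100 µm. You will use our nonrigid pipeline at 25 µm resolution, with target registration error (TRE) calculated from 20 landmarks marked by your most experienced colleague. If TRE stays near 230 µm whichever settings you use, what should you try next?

TRE books every mismatch as misregistration, just as the sludge test books every loss as digestion. Your colleague's choice of spot and section is the unintended contribution. Her error can be several times the pipeline's, so you could spend weeks tuning, or discard usable brains, over a number that mostly describes her. Asking her to mark again won't uncover habitual mistakes.

Real sections offer no second readout like oxygen uptake, so make sections whose mapping you know. Reslice the atlas at your cutting angle and spacing. Add rotations up to about 2.5°, shifts up to 10 pixels and warps from your real registrations, change the contrast, and save the transforms. Run the pipeline unchanged, and have her mark the unregistered stack blind.

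If her error resembles your real TRE, the evaluation has probably reached her limit. If real TRE is much larger, inspect the overlays. Don't subtract the two. Report simulated annotator, algorithm and combined errors beside real TRE, describing the algorithm's figure as optimistic.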